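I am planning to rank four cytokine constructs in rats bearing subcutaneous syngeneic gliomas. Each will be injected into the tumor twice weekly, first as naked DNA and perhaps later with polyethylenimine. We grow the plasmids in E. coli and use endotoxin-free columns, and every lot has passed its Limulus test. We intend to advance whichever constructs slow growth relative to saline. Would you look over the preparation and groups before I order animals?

Add a Triton X-114 extraction for every plasmid, and make extracted empty vector your main comparator. Column-purified DNA can slow tumors even below 0.1 EU/ml, probably through a bacterial immunostimulant that the assay does not see. Against saline, an inactive construct could look like a winner.

Use endotoxin-free reagents throughout.

1. Combine the detergent with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C. Save the bottom layer without the cloudy interface. Complete three rounds, then store it at 4°C.
2. Adjust each plasmid to 0.8 mg/ml in TE, then add pH 5.2 sodium acetate to 0.3 M.
3. Vortex in 0.03 volumes of the prepared detergent and leave on ice for 15 minutes.
4. Incubate for ten minutes at 37°C, then centrifuge for two minutes at 400 × g. Keep the centrifuge at room temperature, because cold merges the phases.
5. Move the top layer, which holds the DNA, into a clean tube. Perform steps 3 to 5 twice more.
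6. Add 0.7 volumes of room-temperature isopropanol, pellet the DNA, and rinse with cold 70% ethanol. Allow one to two days in TE at 4°C for it to dissolve, and dilute in PBS for dosing.

Support for this comes from limited mouse work, so measure the effect in your rats first. Split one empty-vector lot, extract half, and test both halves alongside PBS at equal dose and supercoiled fraction. Follow tumor volume over time, since neither survival nor another Limulus test reliably reveals the problem. Slowing confined to the unextracted half points to contamination. Only if it survives extraction should you pursue CpG or other DNA sensing.

If you adopt polyethylenimine, include a group given empty vector complexed with it. Such complexes can inhibit tumors even when the DNA is clean.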